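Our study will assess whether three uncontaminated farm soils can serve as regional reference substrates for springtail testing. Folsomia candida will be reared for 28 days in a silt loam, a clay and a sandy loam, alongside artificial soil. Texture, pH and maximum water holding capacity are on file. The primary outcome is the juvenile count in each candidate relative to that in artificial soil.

Counts will be compared only at matched matric potential, defined by artificial soil at 55% of capacity, approximately pF 1.6 (−40 hPa). We will read each candidate's water content from its measured retention curve, anticipating 65–80% of capacity. A uniform 60% could leave the clay near −1,600 hPa, causing us to reject a suitable soil merely because its water was tightly held. Because the target comes from sparse earthworm evidence, a pilot will check springtail reproduction at this setting, and tensiometers will verify suction in animal-free vessels.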